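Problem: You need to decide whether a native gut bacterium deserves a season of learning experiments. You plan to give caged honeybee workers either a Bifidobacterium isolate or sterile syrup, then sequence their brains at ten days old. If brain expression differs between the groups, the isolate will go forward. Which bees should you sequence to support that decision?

Risk: Workers of identical age become nurse-like or forager-like by day 8, even in unlit cages. These states differ in roughly tenfold more brain genes than microbiota treatments do, so a lopsided sample could make your isolate look active or mask its activity.

Action: Collect randomly from many cages, freeze the brains, and compare each carcass's cuticular hydrocarbons with those of hive nurses and foragers. If both types turn up, try selecting brains after classification, with matching proportions per treatment. Since the payoff isn't established, test this on a modest batch before committing the season.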